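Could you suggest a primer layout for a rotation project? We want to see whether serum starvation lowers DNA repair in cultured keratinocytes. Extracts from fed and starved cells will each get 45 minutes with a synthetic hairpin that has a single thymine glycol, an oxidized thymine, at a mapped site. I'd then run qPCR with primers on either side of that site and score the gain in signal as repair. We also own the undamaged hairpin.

Move one primer onto the lesion, with an A opposite it and the 3′ end one nucleotide beyond. In a thymine glycol hairpin, this placement cuts amplification up to about 50-fold relative to undamaged DNA. Primers stopping before or opposite the lesion suppress it less, so your layout would count more unrepaired molecules as repaired.

Use non-proofreading Taq, since proofreading erases most of the difference. Run ten touchdown cycles, dropping from 64 °C by 0.4 °C each, then thirty at 60 °C. Read both extracts against untreated damaged and undamaged hairpin.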